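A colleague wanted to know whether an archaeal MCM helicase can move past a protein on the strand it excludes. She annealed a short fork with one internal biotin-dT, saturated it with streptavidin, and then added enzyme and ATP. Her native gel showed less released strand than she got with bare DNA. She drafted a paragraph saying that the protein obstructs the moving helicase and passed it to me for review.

The conclusion is premature, because her yield depends on the enzyme getting onto the fork as well as moving along it. With the related helicase CMG, a protein already sitting on a short fork can cost about half the product, apparently by hampering loading. Whether her MCM behaves this way needs testing.

I would have her bind MCM to bare DNA under conditions that permit no unwinding, trying ATPγS first. She should then saturate the biotin, verify this by gel shift, and start the motor with ATP plus excess free biotin. Her original order and a reaction without roadblock belong on the same gel. If only the original order inhibits, the defect lies in loading.

I would also switch to traptavidin or a PEG4 spacer. Streptavidin slips off ordinary biotin-dT in duplex DNA, which could pass for eviction by MCM. She should measure retention on the annealed fork, with free biotin and no enzyme, at her reaction temperature and for its full duration. A single-stranded control retains streptavidin well and would falsely reassure her.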